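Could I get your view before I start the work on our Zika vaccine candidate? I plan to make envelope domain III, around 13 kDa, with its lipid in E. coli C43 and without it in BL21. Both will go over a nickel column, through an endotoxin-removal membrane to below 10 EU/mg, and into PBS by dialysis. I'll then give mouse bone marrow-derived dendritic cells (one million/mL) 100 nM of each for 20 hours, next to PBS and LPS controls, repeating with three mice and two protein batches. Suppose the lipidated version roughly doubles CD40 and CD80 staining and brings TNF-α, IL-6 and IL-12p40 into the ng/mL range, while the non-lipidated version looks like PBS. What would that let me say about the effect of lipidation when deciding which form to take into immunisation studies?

The obvious rival explanation is residual endotoxin, so it is worth working out the dose. At 13 kDa, 100 nM is 1.3 µg/mL of protein. Below 10 EU/mg, you are adding less than 0.013 EU/mL, roughly 1 to 2 pg/mL of LPS. A response of the size you describe would generally need around a hundred times that or more. Lipidated protein can hold on to LPS and partly mask it in the assay, but the underestimate would have to be very large. The inactive non-lipidated protein also argues against contamination from the shared steps, and C43 is a BL21 derivative, so the host difference is minor.

I would also consider carry-over of imidazole, nickel or any detergent used to extract the lipidated form. Dialysis removes the first two well, and dilution into culture reduces all three further. Residual detergent would be more likely to injure cells than to produce this coordinated rise in costimulatory markers and cytokines. By contrast, 100 nM is ample for a bacterial lipoprotein to produce exactly that pattern through TLR2.

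You could reasonably conclude that lipidation gives domain III intrinsic dendritic cell-stimulating activity that the non-lipidated form lacks at the same dose, and that supports taking the lipidated form forward. TLR2 is the likely route, although naming it would need a blocking or knockout experiment. Whether this activation yields better neutralising antibodies or protection is the question for the immunisation study, where the non-lipidated form remains your natural comparator.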